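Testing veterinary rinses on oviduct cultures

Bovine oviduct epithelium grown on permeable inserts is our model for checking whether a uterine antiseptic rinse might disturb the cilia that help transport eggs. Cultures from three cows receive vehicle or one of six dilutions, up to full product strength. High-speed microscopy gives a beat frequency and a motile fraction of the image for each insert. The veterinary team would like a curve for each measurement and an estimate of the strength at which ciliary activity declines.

An antiseptic may kill the epithelium, so establish survival before fitting either curve. Requiring a minimum motile fraction is insufficient. That fraction and the frequency share one source, changing pixel brightness, and both can look respectable over a largely dead cell layer.

1. Obtain independent evidence from every filmed insert. Sample the lower medium for lactate dehydrogenase (LDH), record the videos, wash, measure electrical resistance and perform a resazurin assay. Section representative inserts to see what tissue remains.
2. Convert resazurin readings to percent viability with 100 × (sample − blank)/(vehicle − blank). Use controls from the same cow and run so that animal differences do not resemble damage.
3. Define destruction as low viability supported by high LDH, barrier failure or histological cell loss. Try 50% viability against pilot sections, then freeze the threshold. This unvalidated rule draws on limited airway work and needs checking in oviduct tissue.
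4. Interpret the assays jointly. Neither leakage of LDH nor low resistance justifies removal by itself, because injured layers can survive. Mild stress may also inflate resazurin readings.
5. Withhold destroyed inserts from both curves, whatever their videos show, because their signals can flatten or reverse the response. Display them with separate markers and list them as cytotoxic at each dilution.
6. Keep survivors with little motion in the motile fraction analysis, since they represent real ciliary impairment. Their frequency counts only if motion exceeds background noise and beating is confirmed by eye. Otherwise, it is not quantifiable.
7. When few dilutions are left, report the strongest with no effect and the weakest with an effect, because a forced curve implies false precision.
8. Check how much the answer depends on the rule. Graph both video measures against viability, review any upturn near full strength, and rerun with 30% and 70% thresholds and with every insert. Set the result beside the effect levels for LDH and resistance, since normal beating does not rule out harm.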